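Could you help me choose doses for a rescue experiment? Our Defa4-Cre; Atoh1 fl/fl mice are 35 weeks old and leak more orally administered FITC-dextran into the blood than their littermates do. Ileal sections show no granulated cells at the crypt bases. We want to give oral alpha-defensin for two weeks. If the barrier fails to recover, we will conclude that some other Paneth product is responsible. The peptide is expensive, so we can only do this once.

Hold the peptide order until you know which cells need replacing. By 35 weeks, this cross has probably lost small intestinal goblet and enteroendocrine cells as well, while keeping colonic ones. A failed rescue could therefore reflect missing mucus or hormones.

Count MUC2-positive and chromogranin A-positive cells per crypt-villus unit in mutants and littermates, including colon to confirm the stains work. This pattern is only thinly documented, in mice overexpressing TNF. If you find it, move the experiment to 6–10-week-old animals, confirming selective Paneth loss and a barrier defect before choosing doses.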